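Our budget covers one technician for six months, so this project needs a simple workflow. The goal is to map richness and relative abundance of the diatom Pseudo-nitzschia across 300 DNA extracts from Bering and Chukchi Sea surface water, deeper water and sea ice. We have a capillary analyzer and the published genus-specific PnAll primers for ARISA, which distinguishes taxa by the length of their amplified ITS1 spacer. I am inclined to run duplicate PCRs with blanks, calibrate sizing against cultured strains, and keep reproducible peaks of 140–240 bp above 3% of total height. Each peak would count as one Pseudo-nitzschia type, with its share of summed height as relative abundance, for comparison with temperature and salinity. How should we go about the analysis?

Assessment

Polar water and ice extracts can carry PCR inhibitors along with their DNA. These would mostly produce weak or failed profiles, which are recognizable, so they need not change the workflow. The capillary dye and polymer shift apparent fragment lengths slightly, but calibration against cultured strains handles that.

The ITS1 spacer is present in many copies, and their number varies among species. Peak share therefore measures amplified copies and only approximates cell share, while the 3% cutoff removes rare types. Both effects are tolerable for a consistent comparison of dominant types across samples.

The primers raise a more serious question, because they will amplify any template with sufficiently similar binding sites. Their specificity depends on which other organisms are present. Fragilariopsis is a very close relative of Pseudo-nitzschia and is often abundant in sea ice and cold Arctic water, as are other related pennate diatoms. Close relatives are the likeliest to share both the priming sites and a similar spacer length, so their products could fall within 140–240 bp. Such peaks would repeat in duplicates, be absent from blanks and size cleanly, passing every proposed filter.

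The resulting error would also follow the gradients of interest. If relatives supplied half the signal in ice and none in warmer water, they would add false types to the ice samples and halve every genuine share there. That could create a convincing association with temperature and salinity even if the Pseudo-nitzschia community never changed.

ARISA remains a suitable workflow, but peaks should be identified before being counted. Amplification outside the genus seems a likely risk, although its extent is unknown. First, outsource amplicon sequencing of about twenty extracts spanning both seas, all three habitats and the recurring peak sizes. Then calculate richness and relative abundance using only sizes confirmed as Pseudo-nitzschia, reporting shared or unidentified sizes separately. This should cost a few weeks and leave the technician most of the six months for the full survey.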